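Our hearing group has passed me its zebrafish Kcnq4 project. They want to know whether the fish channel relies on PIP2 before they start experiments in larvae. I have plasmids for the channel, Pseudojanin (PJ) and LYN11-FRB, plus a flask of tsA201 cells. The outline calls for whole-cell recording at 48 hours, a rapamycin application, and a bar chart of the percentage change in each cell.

Before anything else, I need to compare untreated current density in cells carrying active PJ with that in cells carrying dead PJ, both with anchor. Rapamycin only relocates an enzyme that is already working. A channel as sensitive as KCNQ1/KCNE1 can lose almost everything beforehand, and the proposed chart would never show it. Results elsewhere are inconsistent, so I have to find out for this channel.

That means six transfections, all containing Kcnq4. One gets nothing extra and one gets PJ alone. The other four get anchor with full, dead, 5-phosphatase-only or 4-phosphatase-only PJ. Those last two should help me tell PIP2 effects from PI4P effects.

I'll choose 10–25 cells from each by fluorescence. Nearly flat traces stay in, or I could be throwing away the effect itself. Two minutes after break-in, with no rapamycin, I'll take end-of-pulse and peak tail currents and divide them by capacitance. For every voltage, basal inhibition = 1 − (mean test density / mean dead-control density).

Next I'll set the dead and PJ-alone groups against channel-only cells, to see what each does by itself. PJ with versus without anchor tells me what the anchor adds.

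If the baselines agree, I can apply rapamycin and judge after/before ratios against dead controls followed for equally long. If they have fallen, that goes in the report, and the chart covers only the current that survived. With too little left, I'd try a voltage-sensitive phosphatase. Less PJ or earlier recording might also work, provided I repeat the baseline check.

I also need surface and total channel protein, with an export blocker as positive control, to learn whether channels are missing or merely quiet. Tubby imaging is no shortcut, since it can stay on the membrane despite suppressed current. Finally, any basal loss would only suggest low apparent PIP2 affinity, as I'll have measured neither lipid nor binding.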